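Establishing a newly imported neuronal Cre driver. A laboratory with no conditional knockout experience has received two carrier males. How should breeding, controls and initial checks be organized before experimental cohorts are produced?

Secure the line first, map its activity with a reporter second, and only then breed experimental cohorts. Allow roughly nine to twelve months.

- After quarantine, confirm both males with a driver-specific PCR, since generic Cre primers cannot detect a wrong line. Ask the supplier about background, insertion site and known germline recombination.
- Pair each male with two wild-type females of the intended background. Maintain Cre as one allele, separately from the floxed colony, to limit toxicity and insertion effects. Freeze sperm early.
- Cross carriers to a reporter such as Ai14. Examine about three offspring of each sex at the experimental age, using cell-type markers and surveying the whole brain and several peripheral organs. Include a younger age if onset matters.
- Cross Cre carriers to flox/flox mice, then cross the Cre-positive flox/+ offspring to flox/flox. For unlinked loci, a quarter of the pups will be conditional knockouts and a quarter Cre-negative flox/flox controls. If knockouts breed normally, crossing them to flox/flox raises each to half.

The main trap is germline recombination, which is common in neuronal drivers and often depends on parental sex. Transmit Cre through the sex reported to be safer, or test both. Genotype every pup for wild-type, floxed and deleted alleles, because a standard assay can make flox/deleted look like flox/flox. A deleted band in a Cre-negative pup indicates germline or very early embryonic deletion.

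Use Cre-negative floxed littermates as the main controls, and test Cre-only mice against their own wild-type littermates in the key assays. Balance sexes, draw on several litters, house genotypes together and score blind.

Before scaling up, confirm loss of the protein or floxed exon in the target cells, since reporters often recombine more readily than the gene of interest. If expression is too broad or too early, consider an inducible driver or local AAV-Cre. Record the Cre parent and keep tissue from every animal, so that later surprises can be traced.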